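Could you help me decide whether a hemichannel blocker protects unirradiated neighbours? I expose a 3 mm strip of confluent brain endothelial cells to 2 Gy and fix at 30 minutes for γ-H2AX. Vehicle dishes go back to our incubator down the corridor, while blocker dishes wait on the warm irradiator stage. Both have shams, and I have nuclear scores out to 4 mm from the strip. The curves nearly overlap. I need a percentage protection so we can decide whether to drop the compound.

Keep the compound for now, because only your vehicle dishes travelled. Cells appear to relay the bystander signal by releasing fresh messengers, including ATP, into the still layer above them. Carrying a dish probably dilutes these more than it helps deliver them, reducing damage even millimetres away. Your vehicle response may therefore be too low, hiding real protection. Carried shams cannot repair this, since they have no radiation-induced signal to lose.

1. Repeat with blocker or vehicle added beforehand. Keep every dish warm and motionless from exposure until fixation, with no medium change. Give each arm its own shams.
2. Put radiosensitive film beneath each dish and set the border at two thirds of maximum intensity. Confirm that a dose at the film's detection limit produces no response.
3. In each distance bin, calculate excess = 100 × positive nuclei / total nuclei, minus the sham percentage. Verify low-magnification scores against high-magnification foci measurements.
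4. Over a band chosen in advance, such as 1.5–3 mm, calculate protection = 100 × (1 − blocker excess / vehicle excess). Expect only around a tenth of nuclei or fewer to score positive, so replicate enough to place the vehicle excess clearly above zero.
5. Include vehicle dishes and shams carried along your old route, fixed at the same time. Stationary excess minus carried excess estimates the handling bias. Keep absolute values alongside any border-normalised curves.
6. Add other doses and times, extending to several hours, since 30 minutes may precede the peak.
7. Remember that the blocker also reaches irradiated cells. To isolate bystander signalling, electroporate an impermeant calcium or IP3 inhibitor locally outside the field before exposure, with vehicle controls.

Evidence for the movement effect is thin, and no general factor can rescue your old curves. Base the decision on the stationary arms.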